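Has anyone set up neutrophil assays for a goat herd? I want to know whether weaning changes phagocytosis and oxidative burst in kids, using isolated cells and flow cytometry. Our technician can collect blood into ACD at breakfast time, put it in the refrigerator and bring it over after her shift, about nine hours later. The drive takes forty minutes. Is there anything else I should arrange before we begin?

These readings come from living, short-lived cells that keep ageing in the tube. In cattle, chilling in ACD or EDTA fails to preserve them for a working day, so nine hours could give you storage damage instead of weaning effects.

Arrange a morning delivery, with isolation starting within three hours of the first bleed. That limit comes from sparse cattle evidence and needs validating in goats. Process paired tubes immediately and at your longest delay, comparing function and the fraction of neutrophils negative for both annexin V and propidium iodide. Allow longer storage only if individual preparations hold up.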